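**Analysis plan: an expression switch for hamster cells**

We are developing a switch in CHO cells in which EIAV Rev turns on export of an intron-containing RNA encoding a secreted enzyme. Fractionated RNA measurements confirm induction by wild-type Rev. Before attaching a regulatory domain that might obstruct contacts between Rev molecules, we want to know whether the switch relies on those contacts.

We will compare wild type with L95D bearing a C-terminal SV40 nuclear localization signal, and with the milder, normally localized E109K. Unfused L95D is excluded because its additional localization defect would shut off even a switch that tolerates poor multimerization. As these mutants may behave differently in CHO cells, we will verify localization and self-association there. The fusion rescues only partly, so only losses clearly exceeding those on a short Rev-dependent control will count. Each new payload will be retested, because dependence tends to increase with transcript length.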